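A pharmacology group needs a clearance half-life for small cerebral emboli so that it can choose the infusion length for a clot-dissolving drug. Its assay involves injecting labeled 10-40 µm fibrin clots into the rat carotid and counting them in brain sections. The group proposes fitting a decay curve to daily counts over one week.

Sample at 0, 1, 3, 6 and 24 hours, co-injecting a low, fixed dose of distinguishable polystyrene beads. Clot counts equal dose × delivered fraction × sampled fraction × surviving fraction, S(t). Beads persist, so the clot-to-bead ratio R cancels delivery and sampling, giving S(t) = R(t)/R(0), which fragmentation can inflate. Exclude bead-poor brains. Although mice retain clots for days, S in rats can approach zero throughout vessels and parenchyma by 24 hours, and daily zeros cannot determine a half-life. Evidence is slight, so pilot these times. Reserve multiday sampling for bead extravasation.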